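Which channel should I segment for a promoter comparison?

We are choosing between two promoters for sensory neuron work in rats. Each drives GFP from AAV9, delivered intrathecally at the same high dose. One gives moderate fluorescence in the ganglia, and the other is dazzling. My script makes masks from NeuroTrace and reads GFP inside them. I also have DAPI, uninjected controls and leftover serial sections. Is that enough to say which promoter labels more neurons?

Segment on NeuroTrace, then inspect GFP for neurons outside the masks, and grade tissue injury before picking a winner. Intense expression can coincide with loss of Nissl staining, possibly because protein synthesis is disturbed. Your script could therefore penalize the stronger promoter while concealing its toxicity.

Work with coded, unsaturated images and a single cutoff from the uninjected rats. Accept an extra GFP-positive cell only if it has neuronal dimensions, neuronal shape and an identifiable nucleus. For each animal, calculate 100 × (masked positives + extras)/(all masked neurons + extras), and show the mask-only value too. As a matter of arithmetic, overlooking a quarter of the positives makes a true 60% look like about 53%. The real missed share could be much smaller, and this fix rests on reasoning rather than validation.

Next, put hematoxylin and eosin on the leftover sections and score them blind for increased mononuclear cells and satellite cell nodules where neurons used to be. Adding extras cannot recover those neurons. If a promoter's ganglia have lesions, its percentage covers survivors only, and the damage should weigh in your choice.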